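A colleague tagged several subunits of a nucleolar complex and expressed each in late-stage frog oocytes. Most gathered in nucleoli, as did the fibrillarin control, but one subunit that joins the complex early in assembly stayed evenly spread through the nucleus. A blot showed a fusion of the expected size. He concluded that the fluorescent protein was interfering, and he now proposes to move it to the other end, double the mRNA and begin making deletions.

The controls show that the protein is made and imported, but they do not implicate the tag. An oocyte has finished assembling its nucleoli long before injection. An early core subunit may therefore find its binding sites held by endogenous copies that seldom exchange, even while other members of the complex come and go. Neither recloning nor doubling the dose is likely to solve that.

He should first put the unchanged construct into embryos, where new complexes are continually made. A reasonable start is 100–500 pg at the one- or two-cell stage, adjusted to the lowest clearly visible dose. About a day later, after gastrulation, he should divide background-subtracted nucleolar intensity by nucleoplasmic intensity, keeping fibrillarin as the control.

A ratio clearly above one would show that the fusion can localize, and the deletions should then be tested in embryos. If it fails there too, the tag deserves another look. Support for this switch rests on dyskerin alone, so he should see his own pilot through before building the series.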